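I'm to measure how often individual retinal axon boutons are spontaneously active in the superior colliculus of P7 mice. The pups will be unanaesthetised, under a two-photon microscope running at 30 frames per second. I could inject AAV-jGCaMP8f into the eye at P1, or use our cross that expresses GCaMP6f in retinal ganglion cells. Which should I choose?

Anaesthetic suppression is the obvious worry, but these pups will be awake. What differs between my options is how much sensor a very small compartment will hold by imaging day. An event is counted only if it clears the noise, and with little light, only the largest do. A bouton at the far end of an axon, six days after injection, might therefore look idle while working normally, and I would understate the retina's input.

Cochlear afferent terminals before hearing onset give me reason for caution. There, neonatal viral jGCaMP8f reveals about tenfold fewer transients than transgenic GCaMP6, probably through poor expression. I can't assume that factor for the retina, but a newer sensor is little help if there is too little of it.

I'll take the cross, check that its boutons are bright in the live pup, and record at least five minutes per field. I'll plot rate against brightness and noise, since transgenics can miss events too. I would accept viral rates only after they matched this reference.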